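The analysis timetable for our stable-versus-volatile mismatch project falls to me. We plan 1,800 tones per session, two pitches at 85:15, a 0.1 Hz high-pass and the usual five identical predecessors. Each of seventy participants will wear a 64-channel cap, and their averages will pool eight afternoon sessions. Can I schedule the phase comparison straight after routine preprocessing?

We are selecting narrowly and then asking whether one difference exceeds another. That goes badly when selection leaves so few observations that their combined noise buries the answer. With a single lightly filtered session, I would have around 60 trials per cell and would lower the requirement to two tones.

But eight sessions give roughly 480 per cell before rejection. Trial noise in the interaction falls to about a third of its single-session size, well below what relaxing the rule in one session would achieve. The shortage simply isn't there.

I will keep the five-tone labels and schedule the phase comparison directly after preprocessing.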